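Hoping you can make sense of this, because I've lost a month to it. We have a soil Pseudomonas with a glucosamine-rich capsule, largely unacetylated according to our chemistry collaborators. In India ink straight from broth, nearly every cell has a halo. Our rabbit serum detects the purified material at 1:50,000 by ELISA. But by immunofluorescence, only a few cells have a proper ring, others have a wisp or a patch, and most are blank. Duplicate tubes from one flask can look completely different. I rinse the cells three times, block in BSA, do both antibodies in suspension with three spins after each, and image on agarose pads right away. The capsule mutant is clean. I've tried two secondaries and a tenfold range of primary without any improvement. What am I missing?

You're most likely washing the capsule off. The India ink cells come straight from broth, while your stained cells go through nine spins, and variable stripping would explain the wisps, blanks and mismatched duplicates. To check, repeat the ink on one sample before washing, after the first rinses and after a mock stain. Disappearing halos would confirm it.

Your capsule's unacetylated glucosamine has free amines, so aldehydes should crosslink it. I'd fix before any rinsing:

1. Add formaldehyde to 2% and glutaraldehyde to 0.1% directly to the culture for 20 minutes. Rich broth consumes fixative, so if you use it, dilute the culture into several volumes of fixative in PBS instead.
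2. Settle the cells onto a poly-L-lysine coverslip for 30 minutes, keeping them wet.
3. Rinse gently, quench with 100 mM glycine for 10 minutes, and block in BSA.
4. Apply both antibodies on the coverslip, washing by gentle buffer exchange, and mount wet.

Include a formaldehyde-only sample and your capsule mutant, because glutaraldehyde can alter epitopes and add autofluorescence. If fixation kills binding, stain unfixed, unwashed cells with directly labeled IgG and put them straight onto a pad.

If halos survive your original protocol, the serum may recognize a form produced during purification. Test whether absorbing it with intact wild-type cells lowers the ELISA titer more than absorbing it with the mutant.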